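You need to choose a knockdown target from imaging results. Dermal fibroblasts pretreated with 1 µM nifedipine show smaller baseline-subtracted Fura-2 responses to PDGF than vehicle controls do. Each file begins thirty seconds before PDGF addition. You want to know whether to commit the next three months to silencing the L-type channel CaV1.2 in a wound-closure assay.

Smaller responses can come from channel block, or from nifedipine itself raising Ca²⁺ before acquisition, lifting the baseline or draining stores. Fibroblast evidence is scant, so check before choosing CaV1.2. Apply about 50 mM KCl, replacing equimolar NaCl. If PDGF-responsive cells ignore it, the target is doubtful. Otherwise, image fresh cells for two drug-free minutes and throughout five to ten minutes of nifedipine, alongside vehicle. A drug-induced rise disqualifies your comparison, so test an unrelated blocker likewise. Proceed only if a blocker that leaves resting Ca²⁺ unchanged reduces both responses.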